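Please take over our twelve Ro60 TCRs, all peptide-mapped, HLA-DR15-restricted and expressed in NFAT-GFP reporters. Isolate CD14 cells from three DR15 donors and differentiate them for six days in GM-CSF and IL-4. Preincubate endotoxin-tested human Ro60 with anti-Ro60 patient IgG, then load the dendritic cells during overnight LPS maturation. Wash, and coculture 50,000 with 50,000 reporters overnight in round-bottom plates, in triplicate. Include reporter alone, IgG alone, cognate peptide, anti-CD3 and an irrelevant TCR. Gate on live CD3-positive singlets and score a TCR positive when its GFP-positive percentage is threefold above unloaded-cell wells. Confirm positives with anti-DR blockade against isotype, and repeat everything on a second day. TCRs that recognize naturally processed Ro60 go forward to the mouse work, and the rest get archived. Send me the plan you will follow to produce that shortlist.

Because negative TCRs will be archived, the main concern is anything that could silence a useful receptor. LPS eventually reduces antigen uptake, but antigen given alongside it should enter before that decline. Washing limits carryover, and the IgG-only wells reveal stimulation by the patient preparation. Activation lowers surface CD3, but usually leaves reporters distinguishable from dendritic cells, and the peptide wells would expose a gate that loses responders.

The antibody needs more thought. Besides delivering Ro60 to Fc receptors, it can remain bound in endosomes and alter where proteases cut. Some peptides are then presented better and others are suppressed. All protein-loaded wells receive the same IgG, so this bias would recur across donors and days. Cognate peptide bypasses processing, and DR blockade examines only positives, so neither would reveal a suppressed epitope.

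The dendritic cells also contain their own Ro60, and can acquire more from dying neighbors. A sensitive TCR could therefore respond in unloaded wells and miss the threefold threshold precisely because it recognizes naturally processed antigen. Comparison with reporter alone would show the raised baseline, but the scoring rule would still reject it.

The plan is to follow the stated differentiation, coculture, controls and repeat, with two changes. First, each donor's cells will also receive Ro60 without IgG, at matched and higher doses to offset weaker uptake. A reproducible, DR-dependent threefold response to either form will qualify a TCR for mouse work. Second, any reporter activated by unloaded cells will be retested with DR blockade and Ro60-depleted DR15 presenting cells, and will qualify if its response depends on both DR and Ro60. The remaining TCRs will be archived provided their peptide controls worked. Both routes to a false negative are credible, although it is uncertain whether either affects these twelve receptors.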